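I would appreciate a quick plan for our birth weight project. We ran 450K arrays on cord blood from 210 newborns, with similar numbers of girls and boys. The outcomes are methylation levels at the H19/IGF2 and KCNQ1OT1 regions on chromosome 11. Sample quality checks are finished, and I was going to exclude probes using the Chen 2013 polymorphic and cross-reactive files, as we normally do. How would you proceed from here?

Apply both files as you intended, since variants and off-target binding can distort readings in your regions. The polymorphic file causes trouble when people rely on it for the sex chromosomes, where it has no entries and silently removes nothing. Your outcomes are all on chromosome 11, which it covers, so that omission gives you no reason to change course. Drop the listed probes along with those failing your normal detection and bead-count limits, note how many remain in each region, and run the birth weight models with your planned covariates.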